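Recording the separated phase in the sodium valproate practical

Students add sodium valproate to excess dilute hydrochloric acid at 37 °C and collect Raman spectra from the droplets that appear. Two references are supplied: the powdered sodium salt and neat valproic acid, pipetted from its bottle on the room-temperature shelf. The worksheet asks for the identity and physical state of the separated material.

Most people would first match a droplet band to the liquid reference, and here that is sufficient.

1. Note that the reference acid is liquid at room temperature. Band matching misleads when droplets can crystallize into an unmeasured polymorph, but valproic acid at 37 °C is well above its freezing point.
2. Compare a band that differs between acid and salt, because this identifies what separated.
3. If it matches the acid, record liquid valproic acid. No separate crystallinity test is needed, since the acid cannot crystallize under these conditions.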